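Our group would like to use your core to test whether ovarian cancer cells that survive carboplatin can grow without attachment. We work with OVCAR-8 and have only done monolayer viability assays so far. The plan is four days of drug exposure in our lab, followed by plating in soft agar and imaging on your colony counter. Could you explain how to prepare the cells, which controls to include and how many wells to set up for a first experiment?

For a first experiment, I'd compare vehicle with two carboplatin doses, near your four-day IC50 and IC80, in six-well plates. Seed so that controls remain subconfluent, and prepare carboplatin in water, since DMSO can inactivate platinum drugs. Keep your usual full serum from seeding through exposure. If you need reduced serum, run vehicle at both levels, since low serum beforehand may suppress control colonies and exaggerate any gain in survivors, though I don't know that OVCAR-8 is sensitive.

After exposure, wash off drug and dead cells, trypsinize, pass through a 40 µm strainer and count viable cells. Suspend them in 1.5 mL of 0.35% low-melting agarose in complete medium at 37°C, over 2 mL of set 0.6% base. Feed with 0.5 mL of drug-free medium twice weekly for two to three weeks.

Plate triplicates at both 5,000 and 15,000 viable cells per well, because survivors may form few colonies. That makes 18 wells, plus three cell-free blanks and three wells of untreated stock cells as a growth control, or four plates altogether. Also seed 500 cells per well on plastic from each group. This distinguishes a general loss of clonogenicity from a specific loss of anchorage-independent growth.

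Check for clumps the day after plating, as they can pass for colonies. We'd count colonies above 50 µm, relative to viable cells seeded. If treated cells barely grow, allow another week, or add a few days of recovery before plating next time. Once you've chosen a density, run three independent experiments. Please send us your plate type beforehand so we can confirm it fits the counter.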